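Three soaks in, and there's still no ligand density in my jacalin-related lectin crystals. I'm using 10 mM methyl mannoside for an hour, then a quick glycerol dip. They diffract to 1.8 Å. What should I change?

My first change would be to put the sugar in the cryoprotectant and raise it to 100 mM throughout. These lectins usually bind monosaccharides with only millimolar affinity, so the ligand can wash out in seconds, while 20% glycerol is nearly 3 M and competes for the same site. Soak for a few hours to overnight in mother liquor with methyl α-mannoside, stepping up the concentration if the crystals crack. Ideally, replace the glycerol with oil or with about 25 to 30% of the mannoside itself.

Before using more crystals, inspect your existing maps around the conserved aspartate and the glycine-containing loops at the top of the prism. At 1.8 Å, glycerol should be recognisable and would point to competition. Ordered waters in an open site suggest washout or weak binding.

If a symmetry neighbour blocks the site, switch to cocrystallisation. Incubate the protein with 50 mM sugar for an hour and rescreen, since you may need a different crystal form.

If an accessible site stays empty at 100 mM, check binding in solution by STD NMR or haemagglutination inhibition. Some members of the family prefer galactose, and others need a larger glycan, so compare methyl α-galactoside, a mannobiose and the core trimannoside, then cocrystallise with the best at 10 to 20 mM.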